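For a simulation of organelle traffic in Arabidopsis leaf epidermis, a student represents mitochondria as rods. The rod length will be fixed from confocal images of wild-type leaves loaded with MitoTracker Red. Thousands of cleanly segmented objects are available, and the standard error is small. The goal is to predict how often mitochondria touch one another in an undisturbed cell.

A measured length arises in three stages. The cell sets a native length, preparation may change it, and imaging converts the organelle into an outline. MitoTracker Red can yield longer profiles than genetically encoded markers, which would give the simulation oversized rods and distort its contact rates.

1. Write the dye measurement approximately as D = L × b × a. Here L is native length, b is any real change caused by staining, and a is any enlargement of the outline by labeling or imaging. More objects make this product more precise without separating its factors.

2. Remove the dye's contribution by imaging unstained plants that stably express a matrix-targeted fluorescent protein. Match cell layer and light history, since a few hours of high light elongates epidermal mitochondria. These plants supply the estimate of L, making this the essential step.

3. To isolate b, split reporter seedlings into stained and mock groups with equal solvent, incubation, rinsing and coverslip time. Segment the reporter channel identically. Average the seedling medians within each group to obtain S and M. Then b is approximately S / M, and percentage bias is 100 × (S / M − 1). Bootstrap whole seedlings for a confidence interval.

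4. To estimate a, divide dye length by reporter length for the same stained organelles. A ratio of one says nothing about b, because real elongation enters both channels and cancels.

5. If dye measurements are needed, lower the concentration and staining time and retest until the interval excludes any bias that would change the contact prediction. Evidence on this effect is limited, so no standard correction or safe dose can be assumed.

6. Check L with an outer membrane reporter, since protein labels can also affect shape. Run the simulation with the unstained lengths, carrying their uncertainty through to the predicted contact rate.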